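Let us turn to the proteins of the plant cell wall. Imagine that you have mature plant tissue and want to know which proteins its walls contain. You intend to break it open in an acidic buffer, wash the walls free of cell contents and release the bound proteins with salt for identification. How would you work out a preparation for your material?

Settle what goes into the very first grind, using a little of your oldest tissue. If your ordinary buffer gives pale extracts and good protein, stay with it. If they darken, start afresh with 10 mM TCEP, 20 mM DTT and about 1% polyvinylpolypyrrolidone, or PVPP, in the buffer.

Why not just use DTT and clean up afterward? Because in five-week-old tips of the liverwort Marchantia, at pH 4.6, you get severe browning with DTT present, and a 10DG desalting column fails to remove it. Phenolics left in the walls are probably being oxidized. The three additives together give a light brown extract that you can use. In another plant, you check both the need and the benefit.

So split one batch, holding PVPP and timing constant. In duplicate, compare the mixture with 20 and 30 mM DTT, bringing each to pH 4.6. Include unadjusted mixture too, and read its pH, since TCEP hydrochloride can acidify a weak buffer. Then look at color, yield and gel bands, and scale up the condition that passes on all three.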